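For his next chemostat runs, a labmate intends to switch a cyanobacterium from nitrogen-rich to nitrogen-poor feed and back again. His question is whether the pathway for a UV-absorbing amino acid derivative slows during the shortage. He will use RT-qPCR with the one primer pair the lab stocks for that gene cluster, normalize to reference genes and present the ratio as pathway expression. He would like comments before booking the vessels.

The plan needs evidence that this target speaks for its cluster. Sequencing shows that the assumption fails for microcystin genes in one *Microcystis* strain deprived of nitrogen: product per cell drops, yet the readings split among gains, losses and no detectable response. Your cluster is different, so test it before committing.

Add primers for a second synthesis gene and a distant tailoring or transport gene, and check all efficiencies. Prepare random-primed cDNA from at least three limited and three time-matched control cultures, including reactions without reverse transcriptase. Within each sample, subtract the marker's quantification cycle from that of each other gene. Then estimate how much those gaps change with treatment, with confidence intervals.

A shift shows that the readings disagree, without identifying the reason. In that event, follow every gene and the compound per cell through both feed changes. Wide intervals call for more cultures. Intervals that exclude a meaningful shift support the marker for these genes and conditions alone, since all three might miss a response. To claim pathway expression, measure the whole cluster beside the compound first.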